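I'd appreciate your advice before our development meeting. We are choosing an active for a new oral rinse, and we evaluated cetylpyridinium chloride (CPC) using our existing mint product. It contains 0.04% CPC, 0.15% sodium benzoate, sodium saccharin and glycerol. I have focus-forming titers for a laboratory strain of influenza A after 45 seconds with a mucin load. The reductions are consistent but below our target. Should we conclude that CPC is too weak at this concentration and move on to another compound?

Titers like yours arise from everything in the bottle acting together. Positively charged CPC attacks the viral envelope, while benzoate, an aromatic anion, can blunt that attack, probably by encouraging micelles that leave less CPC free. The loss can amount to orders of magnitude in killing, and it recurs in every replicate. You could therefore be about to discard a good active because of its preservative.

Start by screening the complete recipe. Using mM = 10,000 × percent (w/v) / molecular weight, with 340 for CPC and 144 for sodium benzoate, you have about 1.2 mM active against 10 mM preservative. Saccharin is also an aromatic anion, so treat it as a second suspect.

Next comes the decisive experiment. Make up 0.04% CPC on its own, then versions with benzoate, with saccharin and with both, at their product levels. Assay these beside the mint rinse and a batch lacking CPC, all at the same pH and mucin load for 45 seconds.

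Pass each sample straight through a size-exclusion column so that killing stops on time. Measure column losses and any remaining damage to uninfected cells to establish the largest reduction you can detect for each preparation.

Express activity as log10(control titer / treated titer), handling the controls identically. If an addition costs more activity than replicate noise can explain, you have found an antagonist. Two treatments that both eliminate all foci cannot be ranked, so repeat those with briefer contact or greater dilution.

Then compare the combined mixture with the rinse. If they differ, verify the product's CPC content and examine the remaining ingredients.

Tell the meeting that this formulation missed the target and probably undersells CPC. Promise no particular improvement, because the benzoate effect rests on a little in vitro work with another virus. If CPC alone passes and benzoate spoils it, try changing the preservative first.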